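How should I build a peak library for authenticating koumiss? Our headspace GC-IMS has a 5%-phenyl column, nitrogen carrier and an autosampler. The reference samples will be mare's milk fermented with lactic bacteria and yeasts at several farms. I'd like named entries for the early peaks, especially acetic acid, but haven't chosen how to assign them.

**Best answer:** You'll be naming signals in a crowded region. Wherever compounds can share coordinates, the first candidate tested tends to get the credit, even if the detector never sees it.

In your samples, ethyl acetate and diacetyl could together pass for three acetic acid peaks. The library would gain a false marker and lose two real ones. Some instruments resolve these compounds and others don't, so find out which you have.

Run all three individually, and ethanol too, before making entries. Assayed acid can go unseen in fermented milk even at 700 mg/L, so also run a similar product with little yeast and equal or higher acid. Genuine acid peaks should appear there too. Where diacetyl and the acid coincide, try a drift tube around 120 °C or a polar column, then record the library positions under those conditions.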